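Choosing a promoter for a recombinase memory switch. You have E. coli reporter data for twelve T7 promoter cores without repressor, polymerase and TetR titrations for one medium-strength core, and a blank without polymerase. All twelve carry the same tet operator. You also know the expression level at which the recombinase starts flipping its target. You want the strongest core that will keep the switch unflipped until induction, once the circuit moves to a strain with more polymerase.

Fully repressed T7 promoters keep a leak proportional to drive, x = T/K_A, meaning polymerase level over the core's activation constant. More TetR cannot remove it, so reusing your measured floor would approve cores that flip the switch. Fit

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx,

where R is repressor, K_R and n describe repression, and β is background. Unrepressed data give α, m and each K_A. The TetR plateau gives the operator's coefficient, δ = (floor − β)/x. Choose the strongest core whose β + δx, at the new polymerase level, lies safely below the flipping threshold.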